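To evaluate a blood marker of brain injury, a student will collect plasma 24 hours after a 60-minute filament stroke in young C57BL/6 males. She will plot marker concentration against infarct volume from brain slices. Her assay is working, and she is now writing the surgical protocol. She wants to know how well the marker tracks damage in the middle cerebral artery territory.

**1. Should she close the common carotid, as is customary?**

No. It sustains the posterior cerebral artery in many of these mice. Closure can infarct that territory too, nearly doubling the injured tissue her marker reflects.

**2. What should replace that step?**

She should maintain carotid flow, entering via the external carotid stump. A temporary pterygopalatine tie restricts collateral blood, while a short, 1.5 mm filament coating avoids blocking the posterior artery.

**3. Is success guaranteed?**

No. Outcomes vary among laboratories, so she should first verify that the hippocampus and thalamus survive in her own preparations.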